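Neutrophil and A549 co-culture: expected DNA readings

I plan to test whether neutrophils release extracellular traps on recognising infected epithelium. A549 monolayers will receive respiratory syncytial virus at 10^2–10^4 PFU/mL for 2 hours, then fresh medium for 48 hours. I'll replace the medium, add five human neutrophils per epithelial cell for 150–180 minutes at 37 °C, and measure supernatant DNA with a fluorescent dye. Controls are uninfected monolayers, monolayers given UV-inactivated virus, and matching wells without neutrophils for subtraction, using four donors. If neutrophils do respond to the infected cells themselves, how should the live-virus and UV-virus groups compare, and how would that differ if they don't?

Live RSV replicates and spreads over 48 hours, leaving cells that display viral glycoproteins and inflammatory signals. UV-inactivated virus supplies the same starting particles but cannot establish infection. The dye detects DNA from any source, so DNA from virus-killed epithelium could inflate the reading, but your medium change removes what has accumulated and the neutrophil-free wells account for continuing virus-driven release. The change also removes accumulated free virus, and much of the newly made RSV stays cell-associated.

If neutrophils respond to infected cells, subtracted DNA should be higher with live virus and should generally rise with inoculum, while the UV group stays near the uninfected baseline. Compare these within each donor. Staining for DNA with myeloperoxidase or citrullinated histone would identify the extra material as traps.

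If they do not respond, live, UV and uninfected groups should be similar after subtraction. An equal rise in both virus groups would instead point to residual inoculum acting independently of replication.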